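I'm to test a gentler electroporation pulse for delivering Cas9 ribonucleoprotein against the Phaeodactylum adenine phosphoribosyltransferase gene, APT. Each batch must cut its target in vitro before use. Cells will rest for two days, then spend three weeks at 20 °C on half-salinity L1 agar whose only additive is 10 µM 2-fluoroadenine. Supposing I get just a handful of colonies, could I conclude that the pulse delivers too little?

Most people would worry about dead enzyme, but the cutting test covers that.

What bothers me is that I'm counting survivors on a medium that merely looks sufficient on paper. A pathway diagram says which cells should resist a drug. It doesn't say how many newly edited cells will manage to form colonies, and those that fail look exactly like cells never edited.

Here the diagram says that knockouts make their own purines and can't salvage adenine, so the plates need none. Yet plates without it recover substantially fewer Phaeodactylum knockouts, for reasons nobody knows. My count would understate editing, and I might discard a usable pulse.

So a handful wouldn't justify that conclusion. I'll include 5 µg/ml adenine with the 10 µM 2-fluoroadenine. That dose harms wild-type cells, but it improves knockout recovery and selection still holds. I'll split the first transformation equally between plates with and without it, and spread a guide-free control on both, which should stay clear. Only if genotyped knockouts remain scarce on the supplemented plates will I start questioning the pulse.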